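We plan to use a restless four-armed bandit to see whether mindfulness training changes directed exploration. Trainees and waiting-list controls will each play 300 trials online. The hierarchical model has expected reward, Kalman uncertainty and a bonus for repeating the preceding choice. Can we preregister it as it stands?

You would be registering the length of a memory without measuring it, and an untested structure passes its faults to the fitted values. Neutron scatterers who assume a simple oil-water boundary can overestimate its area, probably because a surfactant layer goes unmodelled.

Your unmodelled layer is repetition from several trials back. It favours familiar arms and so lowers apparent exploration. If training reduces it, a real decline could vanish, or unchanged exploration could seem to rise.

A one-trial bonus may not control this, so register a decaying trace of the whole choice history, with training effects on both its weight and its update rate. Compare Kalman uncertainty with a count of distinct alternatives tried since each arm was last picked, which may predict as well or better. Before launch, confirm that simulated changes in the trace alone aren't recovered as changes in exploration.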